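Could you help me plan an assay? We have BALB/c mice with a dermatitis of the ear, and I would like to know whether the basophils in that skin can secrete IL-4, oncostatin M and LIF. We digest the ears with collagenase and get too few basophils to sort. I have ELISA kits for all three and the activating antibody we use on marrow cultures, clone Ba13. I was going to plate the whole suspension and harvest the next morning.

Make anti-FcεRIα, clone MAR-1, your main stimulus, and harvest the same day. In mouse lung digests, Ba13 at 1 µg/mL can leave all three cytokines at baseline even though the basophils transcribe its target, CD200R3. MAR-1 releases all three without priming. The cause is unknown and results differ between laboratories, so check whether this applies to skin with a pilot.

1. Plate one million cells per well in 200 µL of DMEM with serum.
2. Give separate wells MAR-1, Ba13 or their isotypes at 1 µg/mL, and leave some untreated.
3. Collect supernatants at 3 hours, with parallel wells at 24 hours. In lung, background is lower early, and LIF is no longer elevated a day later.
4. Take IL-4 above isotype as evidence of activation. If only MAR-1 works, suspect Ba13 before your cell yield or kits.

Skin is rich in mast cells, which also carry FcεRIα, and MAR-1 binds some Fcγ receptors too. Stain for c-Kit, and deplete or purify basophils before naming them as the source.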